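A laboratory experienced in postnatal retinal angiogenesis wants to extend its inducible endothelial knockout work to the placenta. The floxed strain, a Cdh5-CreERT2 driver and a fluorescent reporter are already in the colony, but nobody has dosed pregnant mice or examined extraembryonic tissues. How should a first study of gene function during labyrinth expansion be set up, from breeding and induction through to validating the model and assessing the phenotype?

Begin with a reporter-only pilot of two or three litters per dose, because the main new difficulty is getting recombination without disturbing pregnancy. Make sure your animal protocol covers dosing pregnant dams.

- For the main study, cross Cre-positive flox/flox males, ideally homozygous for the reporter, to Cre-negative flox/flox females. This avoids maternal deletion and gives half knockouts and half littermate controls. Call noon on the plug day E0.5, and look for about 2 g of weight gain before dosing.
- Induce at E9.5 to E10.5, after chorioallantoic attachment. Compare single tamoxifen gavages of about 50 and 75 mg/kg, with progesterone at half the tamoxifen dose to limit losses. Add a second dose only if deletion is poor, or use 4-hydroxytamoxifen for tighter timing.
- Collect at E12.5 for early defects and E14.5 to E15.5 for their consequences, avoiding birth because tamoxifen impairs delivery. Record resorptions and fetal and placental weights. Genotype and sex from embryonic tail, since placenta contains maternal tissue.
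- Bisect each placenta beside the cord insertion, fix half overnight in cold 4% paraformaldehyde, and keep half for molecular work.
- Validate by scoring reporter expression in ERG-positive cells and cytokeratin-positive trophoblast. Some trophoblast expresses Cdh5, and an E10.5 pulse can label invasive trophoblast, sinusoidal giant cells and the MCT1-positive syncytium while sparing the MCT4-positive layer. The pattern may vary with driver line and dosing, so check both layers in the pilot. Confirm target loss by staining or in sorted endothelium, since reporters often recombine more readily. Include oil-only litters for leakiness and induced Cre-positive, unfloxed conceptuses for Cre toxicity.
- Measure labyrinth area, fetal capillary density and endothelial proliferation blind, on at least three central sections. Use CD31 for fetal vessels, since the reporter can also outline maternal blood spaces. MCT1 and MCT4 mark the maternal-facing and fetal-facing syncytial layers, respectively.

Plan on roughly five or six litters per stage, with litter and sex in the analysis. The driver also deletes in the embryo and yolk sac, so examine both, especially the heart. A labyrinth defect that precedes cardiac changes or growth restriction makes the best case for a placental origin. Before calling it endothelial, check whether the labeled trophoblast normally expresses your gene and has lost it.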